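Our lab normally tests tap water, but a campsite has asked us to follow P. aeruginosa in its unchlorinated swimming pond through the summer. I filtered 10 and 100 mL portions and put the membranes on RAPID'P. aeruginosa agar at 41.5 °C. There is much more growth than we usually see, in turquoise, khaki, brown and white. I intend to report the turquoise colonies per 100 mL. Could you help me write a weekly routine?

Widen your colour rule first. P. aeruginosa colonies are often brown-tinged on this agar, and counting only blue-green ones could miss more than half of those in a pond. Then confirm by restreaking, because some background organisms grow on a membrane but cannot grow directly on the medium, while almost all P. aeruginosa can.

1. Keep filtering more than one volume. Incubate at 41.5 °C for 21 ± 3 hours and select membranes carrying 10–80 colonies.
2. Record all blue, green and brown colonies as presumptive, including blends such as your khaki ones.
3. Transfer each straight onto fresh RAPID'P. aeruginosa agar, with no more than eight streaks per plate, and repeat the incubation.
4. Count those that regrow with a target colour. Expect to lose something like one in seven, compared with about a quarter in sewage effluent.
5. Multiply that count by 100 and divide by the millilitres filtered to obtain the result per 100 mL. Use MALDI-TOF to identify any isolates you store.

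If the background proves fairly low, you can instead incubate the membranes for 44 ± 4 hours. Photograph them after the first day, because colonies merge.

The evidence for ponds is thin and comes mainly from spiked water, so verify the routine early in the season. Identify all colonies on several membranes, white ones too, keeping a parallel streak of each on non-selective agar so that none is lost. Score true and false positives (TP, FP) and negatives (TN, FN) before and after restreaking. Work out sensitivity, TP/(TP+FN), specificity, TN/(TN+FP), and the false share, FP/(TP+FP). You want a much smaller false share at nearly the same sensitivity. Repeat this check if you change temperature or medium, and do not expect the benefit on mPA-C agar.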